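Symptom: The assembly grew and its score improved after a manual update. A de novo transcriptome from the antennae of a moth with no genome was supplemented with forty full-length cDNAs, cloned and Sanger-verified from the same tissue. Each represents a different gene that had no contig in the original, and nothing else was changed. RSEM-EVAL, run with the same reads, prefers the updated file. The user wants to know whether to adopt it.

Keeping the higher RSEM-EVAL score is the usual practice, and it can mislead because the size penalty lets duplicates and misassemblies accompany gains in completeness. Between assemblers, TransRate may give nearly the opposite verdict, so run both and decide from full-length recovery and redundancy. Reports of this conflict are mixed, so check it on your own candidates in such comparisons.

This update added only verified sequences for missing genes, introducing neither duplicates nor false joins. The score rose because more reads are explained by real transcripts. Adopt the updated file.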